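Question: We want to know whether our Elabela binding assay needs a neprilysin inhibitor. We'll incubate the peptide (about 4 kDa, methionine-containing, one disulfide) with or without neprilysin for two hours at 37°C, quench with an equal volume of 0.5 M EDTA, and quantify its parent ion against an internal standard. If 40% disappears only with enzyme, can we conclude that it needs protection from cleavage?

Best answer: People will ask about digestion continuing in the autosampler, but your EDTA stops that. The weakness is equating one recognizable form with the entire surviving pool, because anything altered then registers as missing. A tag antibody can do this on receptor blots, detecting the immature protein while overlooking the mature majority, for reasons nobody knows.

Your parent ion overlooks oxidized Elabela, which can near half the total under these conditions. You might add an inhibitor against cleavage that never occurs.

Count oxidized full-length peptide as uncleaved. Your minus-enzyme tube is no substitute, as oxidation may depend on the enzyme preparation. Identify the forms in initial and final full scans, record them in every sample (659.5, 662.1 and 664.8 at 6+), and divide their summed areas by the standard. Conclude cleavage if that total declines and fragments accumulate.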